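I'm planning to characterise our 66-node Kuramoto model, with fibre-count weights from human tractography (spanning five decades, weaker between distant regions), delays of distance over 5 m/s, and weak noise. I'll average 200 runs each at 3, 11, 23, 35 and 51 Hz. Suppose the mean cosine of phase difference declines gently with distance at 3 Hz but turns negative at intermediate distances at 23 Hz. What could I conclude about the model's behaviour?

If this reading proved wrong, the cause would have to be something shared by all 200 runs, such as the handling of delays or time steps. You can check the pattern against the expected scales. At 3 Hz and 5 m/s, the wavelength is about 1.7 m, so a 10 cm connection adds only about 22 degrees of lag, consistent with a gentle decline. At 23 Hz, the wavelength is about 22 cm, and the lag passes 90 degrees near 5 cm and reaches 180 degrees near 11 cm. Network interactions will shift the crossing, but negative values at intermediate distances fit well. A numerical error would have to distort delays by a substantial part of the 43 ms period, which is unlikely with ordinary submillisecond steps.

The other candidate is that weaker long-range weights create the distance dependence by themselves. They can contribute to the decline, but weak coupling and noise drive the mean cosine towards zero, rather than consistently below it. The weights are also identical at both frequencies, so they cannot alone explain the change of sign.

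You could conclude that the model moves from broadly in-phase activity at 3 Hz to a spatially organised state at 23 Hz, in which regions at intermediate distances tend towards antiphase, because delays have become a substantial fraction of the cycle. The negative values indicate a preferred phase offset beyond a quarter cycle, though not necessarily tight locking. This is a sound description of your model at its chosen coupling and speed, and changing the speed would shift the frequency and distance at which the reversal appears.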